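Can a control be treated identically and still mislead me? Apparently it can. Bacterial promoter strength is often expressed relative to a standard promoter. Give that standard the same regulator, LuxR, and the same inducer as the test culture, and it can be repressed by an unknown mechanism. Growth looks normal while the calculated strength soars.

My other reading concerns splicing arrays, where each gene segment's change is corrected by the change in the whole gene. Certain algorithms make the gene estimate respond more strongly than the segment estimate, probably by preferring bright probes. The excess emerges as splicing that never occurred.

Both corrections presume a fixed relationship between two signals, and neither tests it.

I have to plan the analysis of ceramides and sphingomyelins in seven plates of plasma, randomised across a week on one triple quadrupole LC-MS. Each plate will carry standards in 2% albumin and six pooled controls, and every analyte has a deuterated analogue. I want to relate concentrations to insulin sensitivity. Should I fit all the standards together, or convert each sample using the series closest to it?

A combined fit is attractive for its many points, but it makes that same presumption, and a changing relationship would survive as apparent biology. The analogues are my standard promoter or whole-gene estimate, with elapsed time as the possible disturbance. If the slope rises, an average curve will put early samples too low and late ones too high. Randomisation turns that into scatter, which could bury a real association.

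I'll use the closest series. Sphingolipid area ratios can drift over days even with co-eluting labelled standards, although my reading can't tell me why or in which direction. I'll fit each series as R = a + bC, where R is area ratio and C is concentration, weighted 1/C, and calculate C = (R − a)/b from the nearest acceptable fit. Then I'll plot slopes and controls against time for each class, looking for level corrected controls with a coefficient of variation within 25%.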